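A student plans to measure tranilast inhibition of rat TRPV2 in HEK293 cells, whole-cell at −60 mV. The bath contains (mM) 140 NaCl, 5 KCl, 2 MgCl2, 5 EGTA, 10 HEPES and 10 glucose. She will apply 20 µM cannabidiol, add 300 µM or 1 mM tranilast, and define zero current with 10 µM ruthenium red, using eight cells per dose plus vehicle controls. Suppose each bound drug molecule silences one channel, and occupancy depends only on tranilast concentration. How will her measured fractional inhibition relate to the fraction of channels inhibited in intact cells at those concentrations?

At a fixed voltage, whole-cell current is the product of the number of available channels, their open probability and the current through each. Subtracting the current left in ruthenium red removes leak, and the vehicle controls correct for drift during the application. If each bound tranilast molecule silences one channel, the remaining current is proportional to the unbound fraction.

The bath has EGTA and no added calcium, whereas intact cells normally sit in millimolar calcium. That would matter if calcium altered tranilast binding or its consequence. Here, however, occupancy depends only on tranilast concentration and binding always silences the channel, so neither can vary with calcium. Any effect of calcium on the size of the uninhibited current cancels in the ratio.

Her steady-state fractional inhibition, calculated as 1 − (current with tranilast ÷ current without it) after those corrections, will therefore equal the fraction of channels inhibited in intact cells at the same concentration, within experimental error. This holds at both 300 µM and 1 mM.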